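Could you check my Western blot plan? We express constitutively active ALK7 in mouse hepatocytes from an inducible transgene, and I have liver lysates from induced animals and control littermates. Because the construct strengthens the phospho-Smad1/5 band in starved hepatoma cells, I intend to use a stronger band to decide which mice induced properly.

Confirm induction by blotting for ALK7 itself, because your best expressers could have the weakest phospho-bands. Liver has ongoing BMP signaling, which starved cells largely lack, and excess ALK7 may tie up the type II receptors supporting it. Each band reflects whatever BMP signaling survives plus whatever ALK7 phosphorylates directly, so predict those separately. If phospho-Smad1/5 relative to total protein falls, compare control, ALK7, ACVR2A, and ALK7 plus ACVR2A in BMP-treated hepatocytes. Restoration by this shared partner supports sequestration without proving it, since ACVR2A could also boost ALK7.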